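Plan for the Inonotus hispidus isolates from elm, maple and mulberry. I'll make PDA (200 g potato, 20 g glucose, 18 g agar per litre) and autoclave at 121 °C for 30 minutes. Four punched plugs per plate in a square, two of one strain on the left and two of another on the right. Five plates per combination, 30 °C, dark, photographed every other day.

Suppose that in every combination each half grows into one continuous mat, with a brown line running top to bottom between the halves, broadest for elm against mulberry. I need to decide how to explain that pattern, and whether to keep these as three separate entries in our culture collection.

I picture a hypha at the cut edge of a plug. It seals its damaged compartments, resumes growth and spreads across warm, rich agar. Days later it meets its own strain above or below, and the other isolate across the midline. Fusion with self gives a shared network, whereas fusion with an incompatible partner triggers local cell death and pigmentation, leaving a lasting record for the camera.

Could it simply be meeting depleted agar and accumulated metabolites, and browning as this species readily does? For that to explain the pattern, crowding would have to act only between left and right. In a square, the same-strain neighbours are equally close, on the same medium at the same temperature, yet they merge in every combination. Each plate therefore contains its own self controls, and I can dismiss a general collision response.

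I am more cautious about the broad elm–mulberry line. Growth rate and pigment production could easily alter its width, so I would record a stronger visible reaction without inferring greater genetic distance or host specialisation.

I would explain the pattern as somatic (vegetative) incompatibility, with each isolate accepting itself and rejecting the other two. That supports three genetically distinct individuals of Inonotus hispidus, without implying separate species or host races. I would keep all three as separate collection entries, each with its host record and pairing photographs.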